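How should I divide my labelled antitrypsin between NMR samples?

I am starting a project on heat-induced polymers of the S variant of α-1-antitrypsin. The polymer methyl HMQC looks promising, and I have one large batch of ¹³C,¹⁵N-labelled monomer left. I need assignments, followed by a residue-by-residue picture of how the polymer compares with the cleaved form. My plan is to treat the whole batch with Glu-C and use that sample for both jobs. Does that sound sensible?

Split the batch. Use Glu-C for the assignment sample, and reserve a generous portion for chymotrypsin, whose product should be your actual reference.

The two enzymes make different molecules. Chymotrypsin breaks P1–P1′, letting a full-length strand settle into sheet A. Glu-C breaks P5–P4, four residues earlier, which changes methyl shifts around the lower end of the sheet by anything up to roughly 0.3 ppm. Your present plan would make those changes appear specific to S polymers. Chymotrypsin does consume a lot of antitrypsin as covalent complex, but you only need enough free product for one 2D spectrum.

Here is the order I would work in.

1. Check your bovine chymotrypsin on a little protein, as activity varies, and use the recovery to decide the split.
2. Set up the main digest at approximately 1 mol of protease to 1.5 mol of antitrypsin, and hold it at 37 °C until the next morning.
3. Add a protease inhibitor cocktail with serine protease coverage.
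4. Resolve the mixture on an anion exchange column with a 0–1 M NaCl gradient in 20 mM Tris, pH 8.0. Discard fractions showing complex or uncleaved protein by SDS-PAGE, and confirm the site by mass if you can.
5. Exchange the product into your polymer buffer and record both at one temperature. Polymer peaks are sharper at 328 K.
6. Assign the plentiful Glu-C sample near 321 K, where deuteration is unnecessary. Transfer labels to the other spectra, taking matches within 0.05 ppm in ¹H first and bigger jumps only with structural justification.
7. Plot Δδ = √[ΔδH² + (ΔδC/4)²] on the structure for polymer versus each monomer.

Anything appearing solely on the Glu-C map reflects the truncated strand. Support for this approach is strongest for small, mostly circular, heat-induced polymers, so having both maps lets you check it on your own material.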